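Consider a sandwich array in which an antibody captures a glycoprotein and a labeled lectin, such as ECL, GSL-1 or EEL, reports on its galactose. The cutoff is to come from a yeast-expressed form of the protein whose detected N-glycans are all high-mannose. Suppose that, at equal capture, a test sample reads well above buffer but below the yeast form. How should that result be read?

Write a spot's mean signal as S = B + qL, where B is background, q is the amount captured and L is lectin signal per unit of protein. L counts all binding, whatever its cause.

The usual cutoff is the control mean plus three standard deviations, so T = B + qL(control) + 3s. At equal capture, a sample exceeds T only when q[L(sample) − L(control)] > 3s. Any binding to the control therefore raises the bar for real positives.

Glycan analysis cannot establish that L(control) is zero. These lectins can bind denatured, Pichia-made GGT1 with only high-mannose N-glycans detected. Results differ across labs, and other proteins may behave differently, so the term must be measured.

For each lectin, run control, known positive and buffer in triplicate at two or three working inputs, confirming equal q by antibody. Require the control to equal B while the positive binds.

Here the control exceeds B, so it fails. Leave the sample unclassified, try glycosidase-treated test protein first as a replacement, verify its digestion, and calculate T only once a control passes.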